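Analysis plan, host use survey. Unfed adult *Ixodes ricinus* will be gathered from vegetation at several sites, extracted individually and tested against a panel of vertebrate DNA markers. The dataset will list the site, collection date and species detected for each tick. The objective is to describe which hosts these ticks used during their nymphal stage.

Detections will not automatically count as nymphal meals, because larval-host DNA occurs in some adults of this species after laboratory rearing on membranes. Since that outcome varies by laboratory, we will validate our panel on adults, including recent molts, given different known blood as larvae and nymphs. Adults never offered the larval blood will serve as controls. Nymphal assignment will require many nymphal-host detections and no larval-host detections, and will cover only the hosts and ages tested. All other field detections will be tabulated as "larval or nymphal meal, stage unresolved."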